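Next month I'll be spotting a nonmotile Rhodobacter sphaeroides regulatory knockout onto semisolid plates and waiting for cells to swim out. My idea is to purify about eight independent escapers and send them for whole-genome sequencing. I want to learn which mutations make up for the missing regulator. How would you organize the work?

Run several independent wild-type colonies through that same selection, and sequence their edge isolates with your escapers and both parents. Otherwise, adaptation to the plates could pass for suppression. The risk is known from Listeria monocytogenes EGD-e, where selected wild type and rsbX-deletion escapers both gain fliM mutations, but the probable suppressors vary among SigB pathway genes.

Look for pathways on which your escapers' changes converge, keeping genes shared with wild type as lower priorities. Reconstruct candidate and shared alleles, apart and together, in the unselected knockout. Accept those that restore swimming before fresh escapers appear.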